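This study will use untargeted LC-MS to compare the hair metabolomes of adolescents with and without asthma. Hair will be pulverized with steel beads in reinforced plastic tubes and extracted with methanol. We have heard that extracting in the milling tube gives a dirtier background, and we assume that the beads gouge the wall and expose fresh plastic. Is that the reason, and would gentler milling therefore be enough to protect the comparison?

**Expected effect.** Methanol extraction in the milling tube gives more contamination than extraction of powder moved to a clean tube. The raised blanks can cause real metabolites to be filtered out where they overlap with contaminants.

**Cause.** Scratching followed by extraction from the plastic is a likely explanation, but it has not been established. The tube could leach even when undamaged, or the beads could carry residue. Gentler milling would address only the first possibility. Leaving both tube and beads behind helps under all three, so we need not settle the cause before starting.

**Preparation.** Washed hair will be vacuum-dried to constant mass and milled dry. The powder will be poured, without beads, into a clean, tared tube and weighed before any methanol is added. Nothing will be scraped or rinsed from the milling tube.

**Data processing.** Because some contamination may persist, blanks will undergo milling, a mock transfer and extraction. Features below three times their blank intensity will be excluded. The asthma and control groups will then be compared on intensity divided by transferred powder mass.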